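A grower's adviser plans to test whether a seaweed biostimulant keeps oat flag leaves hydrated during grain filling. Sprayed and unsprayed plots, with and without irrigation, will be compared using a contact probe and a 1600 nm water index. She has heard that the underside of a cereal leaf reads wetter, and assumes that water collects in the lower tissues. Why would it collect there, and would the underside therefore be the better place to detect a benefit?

Choose one face, use it in every plot and record it with every scan. Otherwise, a difference in how sprayed and unsprayed leaves are presented to the probe can pass for an effect of the product.

The effect she has heard of occurs in non-senescent durum wheat flag leaves during grain filling. The lower face reflects less near 1600 nm and, under irrigation, more in the near-infrared (NIR). Both changes raise (NIR − R1600)/(NIR + R1600), where R is reflectance.

It does not follow that water collects below. In the strong water bands near 1400 and 1900 nm, it is the upper face that reflects less. The gap may arise from differences in the structure or composition of the two faces, and an uneven spread of water might play a part too. A higher reading is thus no reason to prefer the underside, and oats need not even share the direction of the gap.

The procedure is as follows.

1. Before the main sampling, take about 20 oat leaves from the wettest treatment and 20 from the driest, and scan both faces of each.

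2. Calculate the index. Also fit the PROSPECT 5 leaf model to each spectrum to obtain equivalent water thickness, which in durum separates water regimes without a detectable face effect.

3. For each measure, compare the mean paired face difference with the treatment difference. Do not mix faces wherever the first is a meaningful fraction of the second.

4. Collect the main data on the chosen face. If unlabelled scans must be included, use equivalent water thickness, provided it passed step 3.

5. To report absolute water content, check a subset against (fresh mass − dry mass)/area, since two faces can agree and both be wrong.

The adviser should keep her index and judge the biostimulant on upper-face scans from every plot.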